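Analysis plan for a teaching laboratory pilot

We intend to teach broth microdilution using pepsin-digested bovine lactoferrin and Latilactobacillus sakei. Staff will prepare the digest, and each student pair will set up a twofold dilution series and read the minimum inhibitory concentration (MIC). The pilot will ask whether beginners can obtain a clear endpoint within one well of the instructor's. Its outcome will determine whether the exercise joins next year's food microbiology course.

A hasty analysis would blame growth in every well on poor technique or an unsuitable test substance, when the preparation could be responsible. Ending digestion with the usual 15 min at 80 °C leaves this digest around twentyfold less potent than a pH stop against at least one L. sakei strain. That is more than four wells in a twofold series, enough to push an endpoint off the plate.

Staff will therefore prepare the material without a heat stop. They will incubate 5% (w/v) lactoferrin with porcine pepsin, at 3% of the protein mass, for 4 h at pH 3.0 and 37 °C. They will then add 1 M NaOH a little at a time until the pH is 8.0, at which pepsin no longer works. Concentrations will be calculated from the final volume, and the digest will be used unfractionated.

Our teaching strain may respond differently, so the instructor will first establish its MIC with independent digests and choose a range that puts the endpoint near the middle of the row. Digests previously set aside as inactive after heating will be remade before being judged.

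Each student plate will include a growth control, uninoculated broth, and a blank containing pepsin and the salt generated by neutralization. A plate will be valid if the growth control and blank grow and the uninoculated broth stays clear. We will report invalid plates separately.

The MIC will be the lowest concentration without visible growth at a fixed reading time. Rows with growth throughout will be recorded as above the highest concentration. For each valid plate, we will count the wells between the students' endpoint and the instructor's for the same batch.

We will adopt the exercise, with the NaOH stop written into the preparation sheet, if most pairs produce a valid plate within one well of the instructor's.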